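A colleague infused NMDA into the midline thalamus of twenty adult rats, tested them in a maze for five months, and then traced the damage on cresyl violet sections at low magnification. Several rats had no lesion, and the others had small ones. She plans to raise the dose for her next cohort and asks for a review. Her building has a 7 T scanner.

Remeasure before raising the dose. Cresyl violet also stains glia, so low-magnification tracing captures about half the neuronal loss, and less after long survival. Stain regularly spaced spare sections for NeuN and multiply summed neuron-free area by their spacing.

Next time, catch failures with T2-weighted scans one hour after infusion, when the bright region is clear and largest. Vehicle leaves almost none, and little signal suggests failure. Bright volume overstates final damage roughly fivefold, so use it only for screening. Results across laboratories are mixed, so check your cutoff against vehicle controls and histology.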